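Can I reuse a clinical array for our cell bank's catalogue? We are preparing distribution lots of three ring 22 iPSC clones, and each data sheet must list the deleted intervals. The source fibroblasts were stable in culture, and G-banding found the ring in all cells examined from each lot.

A sheet copied from the clinical report could list genes as present in two copies when that lot has lost one. Rings can lose or rearrange substantial material in iPSCs, and neither stable fibroblasts nor uniform banding rules this out. Run a SNP array on each lot at its banked passage. Report segment copy number as 2 × 2^L, where L is the calibrated log2 ratio, including intermediate values and any loss of heterozygosity. State the passage tested, and tell recipients to measure again at the harvest they use.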